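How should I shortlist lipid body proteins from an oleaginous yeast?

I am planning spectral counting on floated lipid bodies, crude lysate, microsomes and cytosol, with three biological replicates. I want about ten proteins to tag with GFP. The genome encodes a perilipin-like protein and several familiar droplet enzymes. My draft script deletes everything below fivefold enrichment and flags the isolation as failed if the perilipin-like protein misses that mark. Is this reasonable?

Both rules could cost you something useful. In the alga Lobosphaera incisa, the major droplet protein is plentiful in the droplet fraction with essentially no enrichment, while its fluorescent fusion goes to droplets in tobacco pollen tubes. Possible explanations include carryover between fractions and a large natural pool away from the droplets. Your yeast need not follow suit, but your script should allow for it.

Base the quality flag on whether the familiar droplet enzymes are enriched and the mitochondrial and cytosolic markers are depleted. No separation means a new isolation. If the perilipin-like protein is the lone exception, retain the preparation and do not recalibrate your threshold to its ratio.

Then make abundance sufficient for testing. From proteins with two or more peptides that occur in all three lipid body samples, add the top tenth by spectral counts per residue to your enriched set. These still have to prove themselves as fusions against a neutral lipid stain.

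Change both rules, and if the perilipin-like protein is abundant, give it one of your ten tags.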